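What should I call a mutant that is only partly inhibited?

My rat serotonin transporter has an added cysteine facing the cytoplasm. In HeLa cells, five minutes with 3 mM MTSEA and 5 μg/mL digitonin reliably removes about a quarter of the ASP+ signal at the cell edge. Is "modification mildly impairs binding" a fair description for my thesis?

That wording is premature, because you may have fully inactivated a quarter of the transporters and missed the rest. Even millimolar MTSEA can need thorough permeabilization to reach an inward-facing cysteine.

Set up a grid of MTSEA concentrations against digitonin doses, extending above 25 μg/mL. Compare each well with reagent-free cells at the same detergent dose, and check that those cells still show specific membrane binding. Use the least digitonin that produces maximal inhibition. Write "mildly impairs" only if the loss stays small after it has plateaued along both axes.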